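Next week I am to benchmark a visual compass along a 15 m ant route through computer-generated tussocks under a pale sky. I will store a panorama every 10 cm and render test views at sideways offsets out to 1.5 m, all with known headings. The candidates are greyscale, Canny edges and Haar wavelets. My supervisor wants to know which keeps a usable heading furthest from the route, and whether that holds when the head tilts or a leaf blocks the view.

The candidate list is missing its most important control, which is greyscale with the sky zeroed. For level, clear views of simulated tussocks, untouched greyscale comes about bottom, while the zeroed version ties with Canny and beats wavelets at 1°/px. Without it, I could write up a benefit of feature extraction that plain pixels can also supply.

First, I will export a sky mask with every render and set those pixels to zero, in the route memories as well as the test views. I will keep the originals as a separate entry.

Second, I will build all the encodings at 0.5, 1, 2 and 4°/px. To give wavelets a fair chance, I need first-level vertical Haar detail magnitudes at 0.5°/px, where they beat pixels and edges in most conditions. Their advantage in level, clear views comes from fine detail and disappears with downsampling. For those views at coarse resolutions, I will use horizontal details.

Third, I will rotate each test view through a full circle against its corresponding memory and take the heading with the least difference. Anything more than 22.5° from the truth is a failure. An encoding's score is the offset where 10% of locations fail.

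Fourth, I will rerun everything with 5° and 10° of pitch, the same amounts of roll, and the leaf. I should expect several winners. Zeroed pixels usually lead under roll, but wavelets overtake them under strong pitch, and obstruction hurts them badly. Canny copes best with obstruction from 1 to 4°/px, yet collapses with slight pitch at coarse resolutions.

Finally, I will give my supervisor a table with one row per resolution and condition, showing raw and zeroed pixels side by side. I will mark edges or wavelets as an improvement only in rows where they beat both.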